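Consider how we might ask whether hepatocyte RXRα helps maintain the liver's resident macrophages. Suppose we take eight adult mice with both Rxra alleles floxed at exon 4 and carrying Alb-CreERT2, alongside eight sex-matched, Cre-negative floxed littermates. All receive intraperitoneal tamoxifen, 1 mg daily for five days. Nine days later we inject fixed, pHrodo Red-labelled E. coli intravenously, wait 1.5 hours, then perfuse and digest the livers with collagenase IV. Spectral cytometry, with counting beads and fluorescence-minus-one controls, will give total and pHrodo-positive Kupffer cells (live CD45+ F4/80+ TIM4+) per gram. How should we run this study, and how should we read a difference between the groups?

Let's list what separates our groups besides hepatocyte RXRα. Both get tamoxifen and bacteria, but only one has Cre. Could it delete Rxra in Kupffer cells too? That would need substantial recombination in cells that essentially don't express albumin. Engulfed hepatocyte material is degraded in lysosomes, so we can set this aside.

Next, digestion recovers only a fraction of Kupffer cells, and beads cannot count those left in the tissue. That loss cancels if recovery is similar between genotypes. To fake a halving, recovery would have to halve, or liver mass double. Neither is likely two weeks after starting induction, with little time for fibrosis, though modest shifts could colour a small difference.

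Finally, we count after a challenge, which mutants might tolerate differently. But fixed bacteria and 90 minutes leave limited scope for selective cell loss, and TIM4 excludes newly arrived monocytes.

So we can run the study as planned, confirming hepatocyte deletion, dosing particles by body weight and keeping digestion identical. We should record liver weights and tie off a small lobe before digestion for F4/80 and CLEC4F staining, which checks recovery in the same animals. Fewer Kupffer cells per gram, echoed in sections, would support hepatocyte RXRα helping to maintain the resident pool. We then read pHrodo-positive cells as a fraction of that pool. Fewer positives with an unchanged fraction and brightness means fewer cells working normally, while a lower fraction or dimmer signal suggests reduced uptake or acidification as well.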